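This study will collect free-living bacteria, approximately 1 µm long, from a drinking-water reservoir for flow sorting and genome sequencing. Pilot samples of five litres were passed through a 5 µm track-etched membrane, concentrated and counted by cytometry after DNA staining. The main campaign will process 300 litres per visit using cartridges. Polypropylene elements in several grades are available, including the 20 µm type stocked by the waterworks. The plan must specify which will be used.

Selection will rest on measured cell recovery, with 35 µm pleated polypropylene as the leading candidate. The stocked grade will not be adopted by default. Its rating concerns the removal of large particles, and its fibres could retain a third or more of our bacteria, with or without pleats. The coarser grade may perform as well as the pilot membrane, but this is unestablished for freshwater bacteria.

A harmless freshwater isolate of similar size will be diluted in suitable medium and processed through the assembled system at field flow. Each candidate and the membrane will be run in triplicate. Recovery will be calculated from stained counts as (final concentration × final volume) / (starting concentration × starting volume).

The deciding quantity will be mean cartridge recovery divided by mean membrane recovery, which allows for shared concentrator losses. A value near one will qualify, while a clear shortfall will prompt testing of a coarser element. Purchasing will await confirmation with 300 litres of reservoir water, because fouling may alter retention.

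Sorting will exclude the additional plankton admitted. No recovery claim will be made for particle-attached bacteria.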